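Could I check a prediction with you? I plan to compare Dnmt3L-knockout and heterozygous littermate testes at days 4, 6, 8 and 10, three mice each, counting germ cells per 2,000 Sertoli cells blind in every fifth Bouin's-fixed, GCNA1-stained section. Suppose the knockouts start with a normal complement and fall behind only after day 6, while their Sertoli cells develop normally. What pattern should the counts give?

The count begins with gonocytes, which resume dividing shortly after birth and become spermatogonia, with the earliest spermatocytes appearing around days 8 to 10. A cell missing from the tally could have died, never been produced, or stopped displaying the marker. The last possibility would mislead if knockout cells lost GCNA1 or matured beyond its expression. However, GCNA1 stains strongly from gonocytes into early meiosis and fades at stages these testes have not reached. Delayed differentiation should therefore leave cells countable, and Bouin's fixation preserves both the antigen and the nuclear detail needed to recognise Sertoli cells.

Sectioning then turns cells into nuclear profiles. At ordinary thicknesses, taking every fifth section largely prevents counting a nucleus twice, while the skipped sections should contain much the same population. Large nuclei are intercepted more often than small ones, so a different mix of germ cell stages could shift the comparison. A difference of one or two micrometres would produce a bias of roughly 10%, enough to blur a slight deficit but not a substantial one.

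Finally, the tally is divided by Sertoli cells, which are still proliferating throughout this period. The ratio can therefore stay level or fall even while germ cells multiply. This affects the shape of each curve, but with normal Sertoli development the denominator changes equally in both genotypes and cancels at each age. Tubule shrinkage likewise has little effect on a ratio of nuclei.

The counts should thus be similar between genotypes at days 4 and 6, then lower in knockouts at days 8 and 10, with the gap widening if the defect continues. The day 8 difference may still be small. Heterozygote counts will probably rise as spermatogonia expand, while knockout counts may rise more slowly, plateau or fall. That pattern would show a germ cell deficit arising after day 6, without distinguishing death from reduced proliferation.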